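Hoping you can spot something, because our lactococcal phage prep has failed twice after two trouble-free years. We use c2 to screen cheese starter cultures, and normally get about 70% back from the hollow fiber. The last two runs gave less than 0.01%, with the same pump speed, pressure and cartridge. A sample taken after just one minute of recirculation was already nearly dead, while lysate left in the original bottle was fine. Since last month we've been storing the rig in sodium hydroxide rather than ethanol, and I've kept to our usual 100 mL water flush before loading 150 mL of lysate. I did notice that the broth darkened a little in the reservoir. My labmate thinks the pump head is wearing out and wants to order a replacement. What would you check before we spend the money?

Check the pH first, because leftover sodium hydroxide is almost certainly killing your phage. A 100 mL flush is unlikely to clear the fibers, permeate side and dead legs, and alkali explains both the rapid kill and the darkened broth. A worn pump would explain neither.

1. Measure the pH of any saved retentate against the original lysate. Otherwise, do your usual flush, recirculate 150 mL of sterile broth and measure that. A large rise confirms carryover.
2. Drain the rig completely, including the cartridge shell. Flush with water through both retentate and permeate outlets, starting with 1 to 2 L, until each matches the incoming water in pH and, ideally, conductivity.
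3. Recirculate phage buffer for ten minutes, let it stand for ten more and recheck, since trapped hydroxide leaches out slowly. Load only when both outlets are within about 0.2 pH units of fresh buffer.
4. Run some expendable lysate, titering before loading and after one and fifteen minutes.

If the titer still falls at normal pH, check whether the storage solution contains bleach or detergent, then recirculate through fresh tubing without the cartridge to test the pump alone.

You can keep storing in hydroxide if the cartridge is rated for it, usually at 0.1 M. Just make the pH check part of every run.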